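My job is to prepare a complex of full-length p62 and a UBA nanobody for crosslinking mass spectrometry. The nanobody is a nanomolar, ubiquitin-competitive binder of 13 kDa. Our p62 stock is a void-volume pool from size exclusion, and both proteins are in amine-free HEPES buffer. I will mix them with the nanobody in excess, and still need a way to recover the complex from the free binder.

Buffer quenching the crosslinker would be the standard worry, but there are no amines in it. My real uncertainty is that any separation by size means guessing how big a polymer will be once it is bound.

Adding up the masses works only if the subunits stay together, and a partner can separate them without covering their assembly domain. If I kept just the void, or a pellet, I might throw away most of the complex and analyse a residue of poorly bound p62.

One nanobody of this description takes p62 oligomers apart although PB1 is intact, and the complex elutes roughly where an assembly-defective mutant does. How it does this is unknown, so I can't assume that mine will or won't.

I'll use size exclusion, with a small pilot. Wild-type p62, K7A/D69A and nanobody will each run alone first. I'll rely on the mutant's measured position, since disordered regions make globular standards misleading. For the mixture, I'll collect from the void through the free nanobody, paying most attention to fractions at and slightly before the mutant. I'll pool wherever gels show full-length p62 with nanobody, without calling a late complex monomeric.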